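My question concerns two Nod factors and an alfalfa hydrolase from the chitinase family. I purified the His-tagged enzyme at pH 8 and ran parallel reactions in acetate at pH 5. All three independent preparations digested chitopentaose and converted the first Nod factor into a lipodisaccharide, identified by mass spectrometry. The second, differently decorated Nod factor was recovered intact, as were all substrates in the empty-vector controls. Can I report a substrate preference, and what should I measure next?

Most people would report the preference and move on to kinetics in the same buffer, and that is right here.

A negative at pH 5 is doubtful when the only evidence of a working enzyme is chitin oligomer cleavage. That calls for extraction at pH 7.5, prompt glycerol addition and neutralisation, and a fresh assay at pH 7. Your preparations, however, already make a lipodisaccharide from a Nod factor. Your purification and buffer evidently support this kind of reaction, so keep them.

For the cleaved substrate, measure initial rates over a range of concentrations on both sides of Km, choosing times that consume less than 25%. Stop with one volume of n-butanol, dry the upper layer and quantify the product by C18 HPLC. Fit v = Vmax[S]/(Km + [S]), then divide Vmax by the molar enzyme concentration to obtain kcat. Report the spread across three purifications, since batches can differ considerably.

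Describe the second substrate as not detectably cleaved under these conditions, stating the pH, enzyme concentration, incubation time and detection limit. Some Nod factor structures do resist particular hydrolases.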